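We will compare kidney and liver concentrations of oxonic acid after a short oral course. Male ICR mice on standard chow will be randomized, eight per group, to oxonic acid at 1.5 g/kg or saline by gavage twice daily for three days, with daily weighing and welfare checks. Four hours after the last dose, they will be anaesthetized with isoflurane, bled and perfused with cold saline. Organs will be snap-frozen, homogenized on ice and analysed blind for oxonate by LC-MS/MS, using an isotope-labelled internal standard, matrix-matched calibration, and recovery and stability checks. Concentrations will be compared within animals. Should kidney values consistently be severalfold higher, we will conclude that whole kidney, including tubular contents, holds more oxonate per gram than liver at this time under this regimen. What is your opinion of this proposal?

Oxonate is an active drug as well as the analyte. It inhibits uricase, so repeated large doses can raise urate and may cause tubular deposits or slow renal clearance. Any resulting injury could increase the oxonate retained in the kidney. That would undermine a claim about normal distribution, low doses or uptake into renal cells. The proposed conclusion, however, includes tubular contents and is confined to this regimen and time, so drug-induced retention would explain the result without invalidating it.

The dosing material could have other effects. Oxonate is usually supplied as the potassium salt, which would deliver roughly 8 mmol of potassium per kilogram per dose. This is substantial, but mice with working kidneys excrete potassium readily, and the course is short and monitored. Breakdown in the stomach or gut could reduce absorption, but both organs share the same absorbed dose within each animal.

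Collection could also shift the ratio. Isoflurane can lower renal blood flow and filtration, although a few minutes of anaesthesia is unlikely to create a severalfold difference. Saline perfusion may wash a small polar compound out of the two organs unequally. This deserves the most weight, but cold slows membrane transport, charged oxonate should cross membranes poorly unaided, and removing blood is appropriate for a tissue measurement. Residual urine could raise the kidney value considerably, but tubular fluid is expressly part of what is being measured.

During analysis, liver enzymes might degrade oxonate faster in the homogenate, or liver lipids might suppress its ionization, either of which would mimic renal enrichment. Freezing, cold processing and stability checks address the first possibility, while the labelled standard, matched calibration and recovery checks address suppression and unequal extraction.

None of these risks seems likely to overturn a consistent, severalfold difference described so narrowly. The study should go ahead as planned, with fairly high confidence that such a result would support the stated conclusion.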